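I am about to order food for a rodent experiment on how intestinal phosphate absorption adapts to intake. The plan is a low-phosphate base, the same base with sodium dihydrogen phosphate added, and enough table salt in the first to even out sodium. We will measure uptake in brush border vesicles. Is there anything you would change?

Yes, match the diets for pH. Dihydrogen phosphate adds acid, and table salt cannot control for that. Blend dibasic and monobasic salts, estimating the dibasic molar fraction as 1/(1 + 10^(7 − pH)), or about 0.6 at pH 7.2. Measure each finished diet, including the base, in identical water slurries, adjust until they agree, and balance cations.

Acidic high-phosphate food may raise intestinal uptake where matched food does not. The evidence is thin and mixed, so feed both versions alongside the base before attributing any rise to phosphate.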